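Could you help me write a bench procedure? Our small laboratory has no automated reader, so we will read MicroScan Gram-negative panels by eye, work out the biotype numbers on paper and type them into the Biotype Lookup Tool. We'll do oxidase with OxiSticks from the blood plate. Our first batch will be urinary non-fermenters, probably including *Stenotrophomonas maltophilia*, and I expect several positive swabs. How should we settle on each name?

Most people would have a colleague reread the wells and then accept the best match. That leaves the oxidase result unchecked, and it is part of a handwritten code too. Some *S. maltophilia* isolates read positive with OxiSticks, which is enough to give them another non-fermenter's name.

For each positive candidate, calculate and look up both versions of the number. If oxidase decides for or against *S. maltophilia*, run OxiSticks beside a second product, such as Bactident, on one fresh culture. Use the negative number when both are negative. Otherwise, refer the isolate for identification by another method.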